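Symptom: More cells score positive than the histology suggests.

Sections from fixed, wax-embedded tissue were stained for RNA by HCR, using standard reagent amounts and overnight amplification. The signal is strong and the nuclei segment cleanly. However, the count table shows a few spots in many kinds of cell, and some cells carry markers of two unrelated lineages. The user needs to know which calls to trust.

Possible cause: Given a whole night at 60 nM, hairpins may adhere to the section or polymerize without an initiator. The software counts the resulting dots as RNA.

Diagnosis: Omit probes from one section and hairpins from another. Dots present in both point to autofluorescence. Extra dots in the section lacking only probes point to nonspecific amplification.

Remedy: For nonspecific amplification, restain with one tenth as much hairpin, 6 nM each, and still allow 12 to 16 hours. Cutting the time is tempting, but it also fades the real spots, which must outshine the tissue. Calculate stock volume as final concentration times final volume divided by stock concentration. One milliliter therefore needs 2 µL of each 3 µM stock.

Verification: The size of the improvement is not established. Test 6, 20 and 60 nM on consecutive sections with matching probe-free controls, and use the most dilute mix that keeps known positives detectable. Cells with conflicting lineage markers should be rare.

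Limit: This adjustment is meant for classifying cells and is unvalidated for absolute molecule counts.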